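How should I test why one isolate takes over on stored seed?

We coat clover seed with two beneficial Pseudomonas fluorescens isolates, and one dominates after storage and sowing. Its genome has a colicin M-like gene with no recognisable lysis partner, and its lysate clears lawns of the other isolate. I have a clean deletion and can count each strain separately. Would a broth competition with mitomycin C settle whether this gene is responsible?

A negative broth result would leave the question open. Making a bacteriocin and releasing it are separate events. For its relative syringacin M, mitomycin C turns transcription up, but neither that drug nor UV seems sufficient for suppression, probably because the protein has no exit. Drying sets it free, and competitors fall behind during subsequent growth. Your seed goes through just such a cycle, while broth never does.

Make two 1:1 mixtures, pairing the losing isolate with either the parent or the deletion strain. Establish them on filter discs on King's B with a soft overlay containing 1 mM CaCl₂ for 16 hours. Hold the discs off the agar at about 33% relative humidity for four hours, then place them, unwashed, on new plates. Count at hour 48 and take log10(loser CFU with deletion / loser CFU with parent). Using the deletion as the reference accounts for ordinary desiccation deaths.

I am extrapolating from a single Pseudomonas syringae pairing. Include continuously moist discs, and verify that parent and deletion recover equally before crediting the gene.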